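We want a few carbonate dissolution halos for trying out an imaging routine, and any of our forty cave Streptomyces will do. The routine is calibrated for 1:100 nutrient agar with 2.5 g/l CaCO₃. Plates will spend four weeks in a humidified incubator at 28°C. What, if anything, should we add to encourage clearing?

Most people would worry about month-old plates drying out, but your humidified incubator covers that.

The usual additive is glucose, and feeding cells can mask behaviour seen under deprivation. Liver cancer cells, for example, can withstand mitochondrial injury while glucose gives them another energy supply. With cave Streptomyces, glucose can hide most dissolvers on minimal agar, which is why surveys should use that base both without and with sugar.

That loss belongs to minimal medium, however. On your dilute nutrient base, glucose promotes clearing, probably because acid from sugar offsets ammonia from amino acids. Without it, expect few halos or none.

Add 2 g/l glucose, spot all forty, and compare them with uninoculated plates. Perhaps a quarter will clear, which would be ample for your purpose.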